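You might think that a poor Nanopore sequencing library simply needs more DNA. Yet in the rapid preparation, adding more extract can make it worse. One extraction kit's elution buffer reportedly inhibits the reaction, possibly through its azide preservative, so people cap the volume and top up with water. Reaching for more target can mean collecting more of whatever obstructs its detection.

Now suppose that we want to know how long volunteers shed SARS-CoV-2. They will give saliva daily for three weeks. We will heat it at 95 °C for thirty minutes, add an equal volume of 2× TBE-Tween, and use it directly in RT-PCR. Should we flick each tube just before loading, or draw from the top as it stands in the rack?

Flicking sounds more representative, but ask what else it puts into the tip. A crude sample brings its own contaminants to the enzymes, and faint signals vanish first. Our counterpart to the extra elution buffer is salivary debris, which probably inhibits amplification. We could miss the last weak days and conclude that shedding ends early.

The remedy differs, because diluting saliva further is an unreliable rescue. Take the second option. Mix in the buffer, leave the tube upright for five minutes or more, and transfer 5 µL of supernatant into 15 µL of master mix. Not every laboratory finds a benefit, so compare both methods on individual negative salivas spiked with inactivated virus. And remember that some settled samples still lose the virus signal while the human control, RNase P, looks normal. Before declaring that someone has stopped shedding, test a separately spiked aliquot, and extract RNA if it fails.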